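When does a blank leave out something that matters? Bacteria growing in brown wood hydrolysate can lighten it as they multiply. A photometer adds the lost colour to the gained cloudiness, so growth may appear flat or negative. Uninoculated medium cannot reveal this, and each culture needs its own supernatant reading.

Gels containing tissue matrix pose a related problem. Their crosslinking is followed by rising fluorescence, but the matrix already glows, and that glow falls when the enzyme and peroxide are added, possibly through oxidation. Crosslinking is therefore underestimated. In both cases, the specimen contributes a signal that the routine correction misses.

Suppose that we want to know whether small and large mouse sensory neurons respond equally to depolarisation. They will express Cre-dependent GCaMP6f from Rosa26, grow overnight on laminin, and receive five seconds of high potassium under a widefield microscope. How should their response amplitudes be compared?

The tempting choice is to subtract bare coverslip and calculate F/F0. Yet neurons, like medium and matrix, have optical properties of their own, and coverslip omits them. Here the unwanted signal need not fade to cause trouble. Merely remaining in F0, it would shrink the ratio most in whichever class has proportionally less indicator, making that class seem less responsive.

F/F0 does not reliably cancel expression in very dim cells. Chromaffin cells labelled with TH-Cre can give about twofold responses when faint and fifteenfold responses when bright, with similar kinetics, even using Rosa26. Autofluorescence is the probable but untested explanation, and in these neurons the bias is only a suspicion.

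To check, image reporter-negative neurons of both sizes at identical settings, and plot each labelled cell's peak ratio against its background-subtracted baseline. Dim cells with small ratios but normal timing suggest weak expression, which GFP immunostaining can test. If they appear, report brightness groups separately, and compare sizes among cells well above their unlabelled counterparts.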